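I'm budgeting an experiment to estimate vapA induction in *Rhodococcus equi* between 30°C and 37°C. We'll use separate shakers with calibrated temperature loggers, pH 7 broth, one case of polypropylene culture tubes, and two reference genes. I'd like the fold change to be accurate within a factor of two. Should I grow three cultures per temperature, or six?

The usual fear is that the cool shaker runs warm, but your loggers cover that.

What concerns me is that all the replicates draw on one manufactured batch. Anything peculiar to it is repeated faithfully, so extra replicates tighten the interval without removing the bias. Sugar analysts can likewise keep "finding" fucose that isn't there, probably because their fucose-removing enzyme contains a trace of another enzyme. Your common ingredient is the case of tubes, and if it lifts the baseline, you will confidently underestimate induction.

Some plastic switches vapA on at 30°C, shrinking a contrast of a couple of hundredfold to about threefold. Nobody knows why, and lots of the same product differ. Start with three independent cultures per temperature in glass, from glass-grown starters, and let their scatter tell you whether you need six. Use that case only if several of its tubes match glass at 30°C with the same fill and shaking.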